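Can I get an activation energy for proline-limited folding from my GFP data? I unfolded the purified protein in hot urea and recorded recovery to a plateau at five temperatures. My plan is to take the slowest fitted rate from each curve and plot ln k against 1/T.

First establish which rate belongs on that plot, or you may calculate the activation energy of chromophore oxidation. GFP that was never deliberately reduced can still owe 10–20% of its recovery to maturation. At 25 °C, expect that near 0.02 min⁻¹, compared with about 0.15 min⁻¹ for the phase conventionally assigned to proline isomerization.

Fit each bleaching-corrected curve to F = Σ Ai[1 − exp(−ki·t)], using three free rates where supported, ordered from fastest to slowest. Next, unfold your own variant with 5 mM dithionite and dilute it into aerated buffer without reductant at each temperature. Follow about five half-times and extract kmat from a single exponential.

If k3 agrees with kmat across the series, treat it as maturation and exclude A3 from the folding fractions. Plot ln k2 against 1/T in kelvin, then multiply the slope by −R. Wherever kmat approaches k2, fix k3 at kmat and treat that point cautiously. If the rates disagree, consider aggregation or trapped intermediates. Rate matching does not prove the assignment, so check that deoxygenation suppresses the third phase.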